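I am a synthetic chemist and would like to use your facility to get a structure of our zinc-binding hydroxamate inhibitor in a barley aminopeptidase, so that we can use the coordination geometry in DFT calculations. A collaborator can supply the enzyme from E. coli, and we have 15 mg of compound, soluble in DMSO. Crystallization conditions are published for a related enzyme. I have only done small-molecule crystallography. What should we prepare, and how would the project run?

I'd co-crystallize the complex, and 15 mg of compound is ample. Ask your collaborator for about 10 mg of active, zinc-loaded enzyme at 10 mg/mL, giving one gel-filtration peak, with metals checked by ICP-MS. Avoid EDTA, DTT, phosphate and citrate. Prepare a 50 mM DMSO stock, confirm inhibition, and send us the sequence and compound SMILES.

We'd add 1 mM inhibitor and try the published conditions alongside broad screens, since conditions often don't transfer. Soaking inhibitor-free crystals is the fallback. Synchrotron collection at 100 K, molecular replacement and refinement follow. Manganese from E. coli can persist despite added zinc and pass for it in refinement, so we'd confirm the metal by X-ray fluorescence and data on both sides of the zinc edge. Allow three to six months, with crystallization the main uncertainty.

Unlike small-molecule structures, a 2 Å model gives zinc-ligand distances to only about 0.1 to 0.2 Å, without hydrogens. For DFT, optimize an active-site cluster with its boundary atoms fixed, and compare protonation states.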